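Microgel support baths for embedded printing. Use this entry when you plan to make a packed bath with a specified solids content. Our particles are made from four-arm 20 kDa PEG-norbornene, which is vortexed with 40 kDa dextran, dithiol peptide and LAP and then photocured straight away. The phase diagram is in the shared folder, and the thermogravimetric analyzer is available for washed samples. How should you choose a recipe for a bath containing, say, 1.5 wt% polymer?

1. Make overall PEG concentration your design variable. The packed pellet's polymer content rises linearly with it. Reading the PEG-rich endpoint off the diagram will mislead you, since recipes that share an endpoint can give quite different baths.

2. Prepare three or four batches spanning 2.2–5.3 wt% PEG, with about 30% dextran. Use the diagram to confirm that each forms two phases.

3. Hold the cross-linker and its ratio fixed, because changing either calls for a new calibration.

4. Vortex at maximum for 1–2 minutes and cure each tube immediately. Standing for a little over half an hour can raise polymer content by about half.

5. Wash, swell overnight in deionized water, spin at 20,000 rcf for an hour, rest overnight and decant. Water between particles counts in the result, so packing must be identical.

6. Divide the mass lost at about 350–425 °C by the wet mass to obtain the polymer fraction. Expect roughly 1–2 wt%.

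7. Fit content against overall PEG, and make the bath at the concentration where your line reaches 1.5 wt%.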